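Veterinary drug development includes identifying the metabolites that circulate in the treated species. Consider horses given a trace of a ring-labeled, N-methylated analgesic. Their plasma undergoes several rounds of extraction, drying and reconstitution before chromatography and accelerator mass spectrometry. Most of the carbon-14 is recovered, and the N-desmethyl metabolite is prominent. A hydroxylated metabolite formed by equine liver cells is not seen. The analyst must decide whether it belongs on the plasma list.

Recovery measures label alone. Lengthy handling can convert a hydroxylated metabolite into the expected desmethyl product, leaving an apparently normal profile. Before deciding, thaw untouched plasma, precipitate its proteins once in the cold, and omit evaporation. Analyze it promptly by high-resolution LC-MS beside the processed extract, checking retention and fragmentation at parent plus 15.995 Da. Detection only in fresh plasma means that the metabolite circulates in an unknown amount and may contribute to the desmethyl peak. Support comes from a single drug, so each new compound needs this direct comparison.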